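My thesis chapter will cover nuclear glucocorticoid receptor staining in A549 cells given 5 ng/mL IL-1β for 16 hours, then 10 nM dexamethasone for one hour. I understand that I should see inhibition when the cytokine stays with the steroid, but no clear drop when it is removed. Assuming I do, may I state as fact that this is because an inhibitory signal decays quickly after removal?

No, because that explanation rests on an assumed step.

Each score is 100 × nuclear intensity / steroid-only nuclear intensity. Pretreatment with continued IL-1β gives about 70, whereas exposure in either phase alone gives no clear drop. It follows that detectable inhibition needs both exposures.

To get from there to your explanation, you must assume that a short-lived signal causes the inhibition. These intensities identify no such signal, and the molecular reason is unknown.

Keep IL-1β in the challenge, state the schedule dependence as fact, and offer signal decay only as a possibility.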